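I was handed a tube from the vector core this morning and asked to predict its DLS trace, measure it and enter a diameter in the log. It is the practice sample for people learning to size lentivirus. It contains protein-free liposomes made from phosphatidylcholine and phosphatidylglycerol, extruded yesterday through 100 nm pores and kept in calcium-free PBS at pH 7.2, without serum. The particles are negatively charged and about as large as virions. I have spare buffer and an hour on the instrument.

My first guess is one population a little above 100 nm. Is there any reason to distrust it?

With purified VSV-G lentivirus in this buffer, there would be. Those particles can gather into 400-500 nm clusters when serum protein is scarce relative to virus, and their negative charge does not prevent it. I would identify such clusters by raising the serum-to-virus ratio and confirming that they dispersed.

But that stickiness belongs to the viral envelope, apparently to its glycans. This tube holds only phospholipid vesicles, with no envelope glycoprotein, so the cause is absent. Charged liposomes like these ordinarily stay separate in calcium-free PBS. My guess stands, and adding serum would only introduce extra scatterers.

I will size them the ordinary way.

1. I will filter the PBS and read it in a clean cuvette to check for dust.
2. I will dilute the liposomes in that buffer until the count rate is within the instrument's recommended range, avoiding bubbles.
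3. I will enter the buffer's viscosity and refractive index, then let the sample settle at 25 °C for a few minutes.
4. I will collect three runs and look for overlapping correlation curves, each with one smooth decay and a flat baseline.
5. I will repeat at a further twofold dilution to check that the diameter does not depend on concentration.
6. I will log the Z-average, polydispersity index and intensity distribution, together with the buffer, temperature and extrusion date.

A diameter of roughly 100-140 nm with a polydispersity index around 0.1 or lower would be unremarkable for this extrusion. If something much larger appears, I will check the cuvette and ask whether the extrusion membrane tore. Otherwise, I will report the value as the hydrodynamic diameter of individual liposomes.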